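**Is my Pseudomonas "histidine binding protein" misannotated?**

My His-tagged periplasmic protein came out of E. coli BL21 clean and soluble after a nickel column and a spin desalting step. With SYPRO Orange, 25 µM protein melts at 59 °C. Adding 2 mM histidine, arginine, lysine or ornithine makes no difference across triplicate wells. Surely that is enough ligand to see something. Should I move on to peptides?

**Best answer**

Dialyse it against about four changes of vigorously stirred buffer, then test those same amino acids again. Your protein may have picked up its ligand inside E. coli, and desalting or a single dialysis can leave it there because released molecules rebind.

Even 2 mM can give a false negative, whatever equilibrium reasoning predicts. A compound that initially does nothing can produce a shift of around 10 °C after stripping. How often this happens is unknown, so run an untreated aliquot alongside. Until then, your result says little about the annotation.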